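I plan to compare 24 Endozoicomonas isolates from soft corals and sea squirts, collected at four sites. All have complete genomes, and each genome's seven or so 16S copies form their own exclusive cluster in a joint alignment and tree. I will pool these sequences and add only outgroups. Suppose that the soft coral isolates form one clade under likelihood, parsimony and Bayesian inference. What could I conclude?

You could be pooling several versions of a marker per organism, which causes trouble when versions pair up across organisms instead of within them. In Endozoicomonas, that can split one symbiont among clades and usually calls for sorting new and reference sequences by type.

Your copies, though, stay with their own genome, and you are adding no Endozoicomonas of unknown makeup. Any copy leads to the same place in the tree, so pooling is sound without filtering.

You could conclude that these isolates include a lineage associated with soft corals, especially if it spans your sites. Methods can disagree on many splits, so present the strict consensus of your three trees and state the claim for that retained clade, at the level of broad host groups.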